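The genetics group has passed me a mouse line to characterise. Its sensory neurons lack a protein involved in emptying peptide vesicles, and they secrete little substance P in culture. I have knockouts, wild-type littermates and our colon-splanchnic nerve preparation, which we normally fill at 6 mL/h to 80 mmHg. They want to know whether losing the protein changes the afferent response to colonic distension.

My stimulus has to recruit the process these mice lack. Our normal ramp lasts about 100 seconds and has no detectable substance P component, so the genotypes could look identical despite a real defect.

I need prolonged, high-pressure filling. With atropine and nifedipine at 10 µM each, I will run two reference ramps to 40 mmHg at 1 mL/h, followed by one to 120 mmHg. I will use pilots to fix a rate that makes the last take about 10 minutes. At each pressure, I will calculate 100 × (firing − resting firing) / (peak increase during the second reference), then compare curves and areas. The deletion is present during the references too, so I will inspect their raw firing, along with compliance.

Losing the peptide component might remove about a third of the response. That expectation rests on limited drug evidence, so I will check that 10 µM aprepitant lowers firing in wild types. Separate brief ramps will help interpretation, since a deficit in both protocols would suggest altered transduction or excitability. I must also report that 120 mmHg exceeds physiological pressure.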